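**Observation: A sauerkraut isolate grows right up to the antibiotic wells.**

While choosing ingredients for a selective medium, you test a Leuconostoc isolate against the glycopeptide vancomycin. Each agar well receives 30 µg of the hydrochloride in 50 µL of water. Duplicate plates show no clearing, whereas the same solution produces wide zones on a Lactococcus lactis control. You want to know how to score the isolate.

Score it as not inhibited at this dose. A blank well can mislead when a hydrophobic peptide is loaded heavily from organic solvent, since a smaller amount may still produce a zone. Vancomycin hydrochloride, though, dissolves readily and was delivered in water, so weaker solutions are not expected to reveal hidden activity. Your control confirms that the solution works, and Leuconostoc species are naturally resistant to this drug. Record the dose, medium and control diameter, then continue developing the selective medium without a wider dose search.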